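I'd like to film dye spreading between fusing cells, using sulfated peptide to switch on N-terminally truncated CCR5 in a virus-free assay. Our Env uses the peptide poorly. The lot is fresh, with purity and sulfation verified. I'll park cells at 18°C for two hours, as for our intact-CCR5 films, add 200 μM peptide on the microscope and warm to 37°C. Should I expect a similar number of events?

Most people would first question the peptide's quality, but your verified lot settles that.

I'd look at the routine you are carrying over to different material. Conditions that bring out the best in one starting material can leave another far below its potential. Glial progenitors give few dopamine neurons in the standard conversion medium also used for fibroblasts, yet do well in a simpler one. Your cold wait is that inherited recipe. Expect far fewer events, which might persuade you to abandon a workable switch.

With truncated CCR5, the lengthy step seems to be receptor engagement, and it needs peptide already bound. Your parked cells would make no progress on it, and 18°C is too cold for good engagement anyway. Let warming be your trigger. Include 200 μM peptide from first contact, and hold for two hours at the highest temperature that allows no dye transfer, about 27°C. Then raise the stage to 37°C and film for two hours in the same medium.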